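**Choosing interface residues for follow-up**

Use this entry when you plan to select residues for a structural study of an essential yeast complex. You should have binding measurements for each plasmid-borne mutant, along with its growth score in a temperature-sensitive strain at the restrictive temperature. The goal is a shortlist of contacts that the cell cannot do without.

1. Rescore candidates at the same temperature with the resident protein depleted or deleted. Weak binders can otherwise be underrated, possibly through competition for the partner. Evidence is limited to eRF3 in yeast and labs disagree, so check your complex.
2. Verify removal by blot, since leftover protein could distort scores.
3. Include good growers if the protein self-assembles, because resident subunits can mask defects.
4. Plate at normal temperature too, since recovery only there indicates heat sensitivity.
5. Shortlist contacts whose mutants fail at both temperatures without the resident protein.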